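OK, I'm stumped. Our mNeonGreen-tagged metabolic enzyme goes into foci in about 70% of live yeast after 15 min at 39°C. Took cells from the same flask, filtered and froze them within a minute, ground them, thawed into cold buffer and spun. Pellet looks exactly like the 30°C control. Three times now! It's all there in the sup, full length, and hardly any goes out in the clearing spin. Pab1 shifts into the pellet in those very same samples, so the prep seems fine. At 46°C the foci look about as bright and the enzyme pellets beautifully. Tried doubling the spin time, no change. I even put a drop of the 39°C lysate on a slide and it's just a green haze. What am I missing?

Most likely the 39°C foci are real but dissolve when you thaw and dilute the lysate, which would explain the green haze. At 46°C the enzyme probably forms more stable aggregates that look just as bright. Pab1 only shows that the prep preserves Pab1 assemblies.

I'd crosslink before lysis to hold them together. Split the culture as stress ends and process half natively. Add formaldehyde to 1% to the rest, hold in ice water for 1 hour, quench with 0.1 M glycine, wash and freeze. These conditions may need tuning for your enzyme, so check that the foci survive fixation and grinding. Reverse the crosslinks in sample buffer at 95°C for 20 minutes before blotting. Enrichment over fixed 30°C cells, with Pyk1 staying soluble, would support a labile association.

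If you need native material or fixation fails, thaw a speck of unfixed powder on a slide with no buffer, image it immediately, then add buffer and watch. Use 46°C powder as a positive control.

- If buffer clears the foci, suspect dilution or its composition. Use minimal volume, lower the salt, and try pH 6.5 against 7.5, since heat shock acidifies the cytosol. Adding the enzyme's ligands or 5% PEG may also help.
- If they're gone before buffer, suspect cooling or reversal during harvest. Filter with prewarmed equipment, and try thawing and spinning warm, or fixing at 39°C for 5 to 10 minutes. Watching live cells as they cool will show how fast the foci go.

Take 30°C cells through every variation, because fixative, PEG and low pH can all pellet protein themselves. Should pelleting still fail, quantify the foci by imaging, ideally confirming with a different tag.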